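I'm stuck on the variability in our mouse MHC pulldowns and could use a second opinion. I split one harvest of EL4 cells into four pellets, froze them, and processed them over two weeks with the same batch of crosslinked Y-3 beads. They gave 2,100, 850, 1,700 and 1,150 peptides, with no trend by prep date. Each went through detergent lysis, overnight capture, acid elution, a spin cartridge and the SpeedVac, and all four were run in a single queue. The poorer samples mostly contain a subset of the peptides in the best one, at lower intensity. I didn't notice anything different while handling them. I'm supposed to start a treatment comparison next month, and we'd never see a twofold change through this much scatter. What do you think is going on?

My best bet is variable peptide loss after elution, at the cartridge or during drying and redissolving. Weaker subsets of the same repertoire point to recovery, and one harvest with no date trend argues against biology or bead ageing. Y-3 captures Kb, whose ligands are fairly hydrophobic and readily stick to plastic at these amounts.

Use a small C18 bed, load slowly, pass the sample through twice and keep the bed wet until elution. Elute with a fixed volume of about 30% acetonitrile in 0.1% TFA into low-binding tubes, which leaves most protein behind at the cost of some of the most hydrophobic ligands. Stop the SpeedVac with a few microlitres left, then make up to a fixed volume. Including about 0.015% DDM in the injection solvent reduces adsorption.

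The next candidate is uneven capture, from pipetting settling slurry, aspirating beads or incomplete lysis. Check the settled bed volumes, wash in fritted columns, thaw pellets directly in lysis buffer and compare lysate protein concentrations. Third is detergent carryover, which more detergent-free washes should fix. If it persists, try a hydrophilic interaction (HILIC) tip, which lets detergent wash through where C18 can elute it with the peptides. Recovery of Kb ligands may differ, so compare the two on a split eluate before switching.

Start with the existing files. Ladders spaced by 44 Da in the poor runs suggest detergent, while disproportionate loss of late eluters suggests adsorption or incomplete elution from the cartridge. Reinject the best and worst samples if any remains, to exclude a bad injection.

Then make one lysate, split it four ways and process the aliquots together. Add one set of heavy peptides to the acid eluates and a different set just before injection, and blot a little of each eluate for heavy chain. Variable heavy chain implicates capture or elution, variation in only the first spike implicates cleanup, and variation in both implicates the LC-MS or suppression. If everything is tight, look to lysis or day-to-day handling.

Judge this by shared peptide intensities, aiming for median CVs around 20 to 25%. Next month, use four or five biological replicates, with both conditions in every batch. If scatter persists, mix SILAC-labelled treated and control cells before lysis, or spike heavy peptide-loaded Kb complexes into each lysate for normalisation.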